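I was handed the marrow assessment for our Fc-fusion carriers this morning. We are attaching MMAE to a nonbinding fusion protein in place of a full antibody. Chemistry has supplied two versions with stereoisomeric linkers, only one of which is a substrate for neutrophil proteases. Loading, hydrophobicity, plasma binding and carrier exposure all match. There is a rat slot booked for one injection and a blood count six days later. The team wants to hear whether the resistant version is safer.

What would that booking tell me? Counts in the first week seem mainly to report hydrophobicity and nonspecific uptake, which we have made equal. Damage from cleavage appears to build dose by dose. I could easily get two matching groups and wrongly tell everyone that resistance buys nothing.

So I need a month. I'll inject vehicle or either conjugate intravenously on days 1, 8, 15 and 22, with six rats per arm. I'll count neutrophils and reticulocytes before the second and fourth injections and on day 29, then have sternum and femur graded for myeloid and erythroid cellularity. The late contrast between conjugates is my primary result. If day 8 is quiet, I keep going at the same dose. If money is short, interim necropsies go and all four injections stay.

The usual 10 mg/kg assumes an antibody carrying about four drugs, so I must adjust for our carrier and check tolerability. Support for the timing is slim even with antibodies. I'll believe it here if early agreement gives way to late separation and the histology concurs.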